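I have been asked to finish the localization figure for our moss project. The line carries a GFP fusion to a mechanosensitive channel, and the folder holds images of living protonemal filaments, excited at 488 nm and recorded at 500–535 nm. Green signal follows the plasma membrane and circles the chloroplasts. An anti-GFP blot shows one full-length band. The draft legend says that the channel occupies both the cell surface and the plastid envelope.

Approving that legend today could give the channel a second address that it does not have. Chloroplasts emit some green light of their own at these settings, and it can appear along their edges even though chlorophyll peaks in the red. The blot only tells me that the fusion is intact. Sharper pictures or overlap with an envelope marker would not identify the emitter either.

First, I will image wild-type filaments with the same power, gain and display range. Any circles there are background.

Second comes the measurement that matters most, which is fluorescence lifetime imaging in the green channel. I will compare the circles with the labeled plasma membrane and the chloroplast interiors. I expect about 2–3 ns for GFP and something shorter for autofluorescence, but I will use the values from this moss. If I cannot get the hardware, I will collect spectra and unmix them against GFP and wild-type chloroplasts.

Third, I will scan excitation and emission for the best ratio of GFP to background and reimage. I can start at 482 nm with detection at 525–542 nm, though our instrument may favor other values.

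Fourth, I will check that the plasma membrane stays bright. If the circles vanish while it persists, or if they lack GFP's lifetime, I will treat them as autofluorescence.

Fifth, only if they prove to be GFP, I will use markers or immunogold to separate the envelope from nearby cytosol and membranes. Envelope proteomics would add little because plasma and vacuolar membranes can contaminate the fractions.

The evidence for this artifact is qualitative and comes from leaf protoplasts, so I need to measure its strength in moss. For now, my legend will report the plasma membrane and call the circles possible autofluorescence. A negative result would still leave room for traces in the envelope.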